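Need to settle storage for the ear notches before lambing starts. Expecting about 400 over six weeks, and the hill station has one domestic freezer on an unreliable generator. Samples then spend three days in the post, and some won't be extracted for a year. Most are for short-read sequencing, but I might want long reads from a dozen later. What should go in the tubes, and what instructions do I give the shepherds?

I'd use 95 to 100% non-denatured ethanol for all 400, in 2 ml screw-cap tubes with O-rings, prefilled with 1.5 ml. It protects the DNA through power cuts and three days in the post, so you can skip the station freezer. On arrival, replace the ethanol and store at −20°C, or −80°C if available, and they will be fine for short reads a year later.

Ethanol is restricted in the post, so check with your carrier first. If it's a problem, use DNA/RNA Shield or DESS, a salt-saturated DMSO and EDTA solution, both of which work at room temperature. Allflex tissue sampling units cost more but punch and seal in one step, which is worth having if the shepherds are short of hands.

I'd put these instructions on a laminated card:

- Take one notch, about 3 to 5 mm across, from a clean, dry ear, since birth fluids and blood can carry the ewe's DNA.
- Put it straight into the tube, make sure it is under the liquid, and tighten the cap.
- Record the tube number, lamb tag, dam and date before the next lamb.
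- Remove all tissue from the pliers and clean them with a fresh alcohol wipe between animals.
- Keep tubes upright somewhere cool and dark, away from heat lamps and out of the freezer.
- Post every Monday, in a sealed bag with absorbent material inside a rigid box.

Ethanol-preserved notches often give usable long reads, but fragment length is less predictable. For your dozen, the best material is 5 to 10 ml of fresh EDTA blood, taken once you've chosen them, shipped chilled and extracted promptly or frozen at −80°C. If they may be gone by then, take a second notch from likely candidates and move it to −80°C on arrival.

Label the tubes beforehand with solvent-resistant printed labels, because one leak will wipe marker pen off a whole bag, and send about 450 to allow for losses.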